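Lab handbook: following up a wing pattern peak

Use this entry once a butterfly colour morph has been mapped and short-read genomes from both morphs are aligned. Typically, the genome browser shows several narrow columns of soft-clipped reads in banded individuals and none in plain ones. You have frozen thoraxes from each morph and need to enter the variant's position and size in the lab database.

These columns form whenever many reads stop matching at one base. That happens at real breaks, but also when reads from DNA missing in the assembly are drawn to a short repeat somewhere intact. Measuring between columns can therefore give the wrong place and size.

1. Log all columns under the peak, with mate and supplementary positions, because the tallest may not be the source.
2. Search matched and clipped parts against the assembly. A common repeat or homeless tail hints at misplacement.
3. Span every site by long-range PCR and long-read sequencing in both morphs, because this establishes which site actually differs. Choose homozygotes and allow long products, since short alleles amplify preferentially.
4. Polish the recovered allele and add it to the assembly at its flanks, so its reads have somewhere correct to go.
5. Realign and recheck every logged column. All should clear, and plain butterflies should lack coverage over added sequence. Leftovers point to a consensus mistake or a further variant.
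6. Enter coordinates only for verified sites, because appearance alone cannot separate true columns from false ones.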